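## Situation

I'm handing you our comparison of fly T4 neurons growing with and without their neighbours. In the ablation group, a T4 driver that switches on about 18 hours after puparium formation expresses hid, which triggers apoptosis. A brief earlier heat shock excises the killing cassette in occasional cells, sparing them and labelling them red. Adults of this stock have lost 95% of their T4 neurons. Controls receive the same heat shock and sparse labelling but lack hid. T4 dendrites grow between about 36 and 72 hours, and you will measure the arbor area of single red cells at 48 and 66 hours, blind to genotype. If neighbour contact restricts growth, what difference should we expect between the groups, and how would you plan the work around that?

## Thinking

The straightforward prediction is larger arbors in the ablation group, with the gap widening from 48 to 66 hours. For that to appear in our measurements, though, the driver has to turn on, Hid has to accumulate, the neighbours have to die, and their dendrites have to be cleared while the red cell is still growing. Let me see which of those we actually know.

The heat shock and labelling are shared, so they shouldn't create a difference, and blinding takes care of biased outlining. Could the red cells be sick from hid themselves? Their cassette is excised before the driver starts, so that seems unlikely. Could too many neighbours escape? With 95% gone, most survivors should end up fairly isolated.

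But that 95% is a count in adults, and 18 hours is when the driver starts. Neither tells us when the cells disappear. Hid can kill within hours, so the gap before 36 hours may be ample. Yet expression can build slowly, and neurons differ in their susceptibility with age. If most die at 70 hours or later, the adults would look exactly the same, while our red cells would have grown among a full set of neighbours. Even dying cells could leave processes that still provide contact. We wouldn't notice, because we are imaging only the spared cells. Equal areas would then look like evidence against contact restriction when we had never removed the contact.

I can't say that late death is likely, but it is plausible enough, and it changes the meaning of the whole comparison. So before collecting arbors, I'd examine both genotypes at 36, 48 and 66 hours with a T4 membrane marker that doesn't depend on the killing cassette, looking at how much neighbouring dendrite remains around the red cells. If it has largely gone by 36 hours, we go ahead and expect larger arbors, most clearly at 66. If it persists through the growth period, I'd expect little difference under either hypothesis, and we should switch to earlier or faster ablation first.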